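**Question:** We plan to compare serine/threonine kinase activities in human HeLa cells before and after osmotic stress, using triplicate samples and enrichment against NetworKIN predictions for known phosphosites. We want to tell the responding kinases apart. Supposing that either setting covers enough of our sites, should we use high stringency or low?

**Best answer:** Pruning predictions in order to distinguish their sources works only if it preferentially removes the shared ones. Where those hold the top scores, pruning increases the resemblance. This is a possible explanation for GPS 5.0 tyrosine kinases, whose sets overlap more at a 4% false-positive rate than at 15%, with distant relatives linked. The direction therefore has to be established for each predictor and kinase class.

For yours, it has been. Human NetworKIN serine/threonine sets become much more distinct on tightening, and their overlap tends to involve close paralogs. Since coverage is sufficient either way, use high stringency and run the enrichment as usual.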